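A glycobiologist would naturally assume that cells which stop binding antithrombin have lost the 3-O-sulfate groups on their heparan sulfate chains. I read today that most can remain, because antithrombin recognises only certain arrangements. A probe's silence covers only the forms that it can see.

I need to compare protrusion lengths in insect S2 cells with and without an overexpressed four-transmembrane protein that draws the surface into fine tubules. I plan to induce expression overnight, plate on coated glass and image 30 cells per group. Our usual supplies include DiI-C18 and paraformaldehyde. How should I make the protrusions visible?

A shared dye would be my antithrombin, and the new tubules might be the arrangements it overlooks. DiI can incompletely fill tubules induced by another membrane protein, M6a. If mine behave similarly, identical staining would shorten mainly the induced group and understate the effect.

That is only a suspicion here, which I can test by tracing the same cells independently by dye and by a tag on the protein. Unless counts and lengths agree within my retracing error, I'll use the tag, with a matching tag on a non-tubulating membrane control. Both channels would miss anything destroyed by fixative, so I'll also compare tagged protrusions before and after fixation in each group, and image live if number or length declines.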